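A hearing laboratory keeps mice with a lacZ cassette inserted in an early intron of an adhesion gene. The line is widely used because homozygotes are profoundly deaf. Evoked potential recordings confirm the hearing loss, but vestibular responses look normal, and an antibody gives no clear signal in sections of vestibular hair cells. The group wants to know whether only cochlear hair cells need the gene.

Consider how each recording comes about. The cassette intercepts splicing but leaves the coding exons intact. If a cell normally makes an amount E of protein, and a fraction f of transcripts splice around the cassette, the mutant retains roughly f × E. Suppose the cell works whenever it has at least an amount T. It then looks normal if f × E ≥ T.

Normal vestibular responses therefore have two explanations: T is zero, or T is small enough for the remainder to meet it. Deafness shows only that the cochlea fell below its own threshold. More recordings cannot separate these explanations. You must make f zero, which calls for a verified germline deletion.

1. Choose a floxed allele whose recombination disrupts the coding sequence early, and cross carrier males to Sox2-Cre females.
2. Identify deletion carriers and backcross for about five generations to remove Cre and standardize the background.
3. Intercross heterozygotes. With normal viability, 40 pups give about a 90% chance of at least six nulls and six wild types.
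4. Confirm protein loss by western blot with a validated antibody.
5. Record both responses in deletion, insertion and wild-type mice at matched age and background. Analyze heterozygotes separately, since half of E may fall below T.
6. Assay correctly spliced transcript and full-length protein in the insertion line. Phenotypes only imply residual function, and some insertions are true nulls.

The blank stain does not establish that E is zero, because protein may appear at another age or outside the section. Recheck across development with single-cell sequencing or a tagged allele, imaging whole cells.

If the deletion impairs vestibular responses, the requirement is shared. To locate the protein's source, delete the gene in candidate populations separately and together in floxed/deletion mice. Use deletion heterozygotes as the baseline and compare severity with the null, since neighbors can compensate. Until the deletion is tested, report that no vestibular defect was detected with this allele.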